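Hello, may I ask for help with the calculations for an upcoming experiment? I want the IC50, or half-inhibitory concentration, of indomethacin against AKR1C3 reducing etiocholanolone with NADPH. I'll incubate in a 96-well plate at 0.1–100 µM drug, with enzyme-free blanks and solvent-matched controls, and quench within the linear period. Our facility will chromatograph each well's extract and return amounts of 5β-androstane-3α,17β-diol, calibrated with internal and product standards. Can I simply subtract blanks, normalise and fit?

Yes, you can. This combination of enzyme, steroid and drug defeats blank subtraction when the readout is NADPH fluorescence. There, some enzyme-free wells lose signal more quickly than the reactions, especially towards the top doses, and no IC50 results. Your numbers will be amounts of separated product, so fluorescence slopes never enter the calculation. You also have the blanks, controls and linear incubation that a product assay requires.

Start by subtracting the matching blank's product from each reaction. Average the corrected solvent controls, divide each corrected reaction by that average, and multiply by 100. Because every well is stopped after the same time within the linear period, these percentages are relative rates.

Next, plot them against the logarithm of indomethacin concentration, keeping any replicates as individual points. Fit a sigmoidal inhibition curve and read off the concentration at half activity. Run the experiment as designed, and report that IC50 with its confidence interval and the enzyme, steroid and NADPH concentrations you used.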